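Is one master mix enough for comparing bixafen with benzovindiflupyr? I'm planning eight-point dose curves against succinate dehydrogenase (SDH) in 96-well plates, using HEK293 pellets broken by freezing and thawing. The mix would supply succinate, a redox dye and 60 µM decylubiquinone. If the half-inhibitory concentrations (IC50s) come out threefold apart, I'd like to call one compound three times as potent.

Find out first whether percent inhibition changes when you leave the decylubiquinone out. For bixafen in freeze-thawed HEK293 material, adding it does change the answer. Benzovindiflupyr's response is an open question, so even a shared master mix could give you a threefold gap peculiar to that mix.

Use succinate:cytochrome c reductase for the pilot plate, since the membranes' own quinone supports it. Read at 550 nm. Lay out replicate wells of each compound near its IC50 alongside solvent wells, then duplicate the layout with 80 µM decylubiquinone. Subtract wells containing 10 mM malonate, which blocks SDH, and normalize each half to its own solvent wells.

A complex III inhibitor would also lower this signal. Swap succinate for 20 mM glycerol-3-phosphate and blank with antimycin. No inhibition there points to SDH. If you see some, test complex III directly at a fixed, stated decylubiquinol concentration, and flag its possible contribution if either control IC50 nears the succinate one.

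If the two halves agree, use either version. If they disagree, go without added quinone or attach its concentration to your potency claim.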